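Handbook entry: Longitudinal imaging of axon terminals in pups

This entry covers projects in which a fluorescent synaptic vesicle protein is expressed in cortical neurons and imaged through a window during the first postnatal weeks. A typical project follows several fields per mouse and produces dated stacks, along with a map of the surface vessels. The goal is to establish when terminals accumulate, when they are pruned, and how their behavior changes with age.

1. **Do not assign punctum identities across days.** Immature puncta relocate, split and merge in minutes, creating false gains and losses. A size cutoff will not rescue the analysis, because large puncta also move.
2. **Count the same volume daily with fixed settings.** Find it from the vessel shadows. Counts are unaffected by movement within its borders.
3. **Reject sessions with encroaching bone or altered mean punctum brightness.** Changes in visibility imitate changes in number.
4. **Report net change as 100 × (D₂ − D₁)/D₁, where D is count/volume.** Call it net because equal formation and elimination cancel.
5. **Inspect fields individually, then pool with mouse as a grouping factor.** Averages can bury phases of growth and pruning.
6. **Track individuals in movies at every age.** Collect a stack every 30 seconds for up to 30 minutes, so that puncta can be followed as they travel. Record speeds, splits, merges and the fraction of each size class moving in a fixed window.
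7. **Justify any exception with movies.** Evidence across projections is sparse, so allow daily matching only after showing negligible movement beyond the matching radius.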